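Whatever we add to a living system to make it measurable may also change it. If all groups get the addition, none shows the native state.

Slow, sensitive calcium indicators illustrate this. Expressed strongly in the mouse dentate gyrus to report neuronal firing, they make the neurons fire more readily. Seizures can follow weeks later, even in animals that seem normal at the first and last examinations.

In Arabidopsis, mitochondria stained with MitoTracker Red can appear longer than those marked genetically, possibly because the dye alters membrane voltage. Stained controls can be perfectly reproducible and still misrepresent normal shape.

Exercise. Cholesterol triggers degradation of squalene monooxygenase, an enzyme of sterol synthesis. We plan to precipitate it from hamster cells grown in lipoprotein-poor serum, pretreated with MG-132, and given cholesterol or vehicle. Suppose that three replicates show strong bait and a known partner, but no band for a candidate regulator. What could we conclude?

Solution. Both arms contain a drug meant only to make detection easier, and cells may respond to it in other ways. MG-132 thus occupies the place of the indicator or dye, and the replicates, like stained controls, would repeat any bias. We risk dismissing a true regulator.

There is a specific reason for suspicion. With another enzyme of this pathway, HMG CoA reductase, MG-132 preserves the bait and increases bound Insig-1 while reducing bound UBIAD1. The stabilised enzyme might make enough product to displace its partner, but that is unproven, and the evidence is too slight to predict our enzyme's behaviour.

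Conclude only that binding was undetected under proteasome inhibition. To go further, run an inhibitor-free time course, blotting for bait and partners, and choose an early harvest with workable bait. Then cross cholesterol with inhibitor in four arms, dividing candidate signal by precipitated bait. If the drug was hiding an interaction, that ratio should be higher without it.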